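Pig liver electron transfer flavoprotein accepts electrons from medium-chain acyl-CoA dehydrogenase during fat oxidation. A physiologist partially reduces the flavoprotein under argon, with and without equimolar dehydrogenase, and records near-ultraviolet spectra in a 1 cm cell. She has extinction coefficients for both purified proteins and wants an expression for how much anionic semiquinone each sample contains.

Absorbances add. After accounting for other species,

A − A(oxidized) = l(Δεc + δb),

where l is path length, Δε is semiquinone-minus-oxidized absorptivity, c is total radical, b is bound radical, and δ is binding's change to its absorptivity.

Free-protein coefficients therefore return c + δb/Δε. With negative δ, this estimate can fall while c rises.

Evidence for negative δ covers one pair, so measure lδb: mix preformed semiquinone with dehydrogenase anaerobically and subtract their dilution-corrected spectra, excluding partner reduction and radical loss. Obtain c independently, with and without dehydrogenase, from nonsaturating electron paramagnetic resonance double integrals calibrated against spin standards.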